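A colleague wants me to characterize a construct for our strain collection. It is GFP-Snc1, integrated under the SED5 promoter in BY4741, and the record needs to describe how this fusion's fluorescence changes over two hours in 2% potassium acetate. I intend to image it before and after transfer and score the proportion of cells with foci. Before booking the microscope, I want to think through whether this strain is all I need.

Snc1 in acetate would worry me if I were asking whether v-SNARE compartments survive. The weakly expressed fusion goes diffuse in nearly all cells even while GFP-Snc2 shows a few bright, enlarged puncta, and for that question I would tag Snc2.

But the record is about the GFP-Snc1 fusion itself. If its foci vanish, that is exactly the behavior I am supposed to describe. GFP-Snc2 reports only on Snc2 and cannot answer for it.

I need a good baseline, since I expect the signal to be faint and mostly diffuse even in growing cells. I will choose the exposure on those cells and hold it fixed, then take fields within 45 minutes of transfer and again in the last half hour. At each time I will divide the number of cells with foci by the total number scored. My description will refer to the fusion's fluorescence, without claiming that native Snc1 or any compartment has disappeared.

This is the right strain, so I will book the microscope and go ahead with GFP-Snc1.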